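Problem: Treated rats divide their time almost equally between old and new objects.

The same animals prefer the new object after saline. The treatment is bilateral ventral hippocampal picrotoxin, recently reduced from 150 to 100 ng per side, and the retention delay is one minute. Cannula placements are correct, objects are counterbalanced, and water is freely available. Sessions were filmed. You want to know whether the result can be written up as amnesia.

Likely causes: Suspect seizure-related activity and reduced sampling first. Either dose can cause shaking in a majority of unstressed rats and lessen object investigation, so the reduction guarantees nothing.

Diagnosis: Rescore the films for wet dog shakes, twitching of the face, wild running, clonic jerks and falls. Test whether sample times and line crossings differ from saline. After excluding convulsions and exploration below 5 seconds in either phase, see whether (novel − familiar)/(novel + familiar) remains lower in sign-free rats that sampled normally. Only electrophysiology can exclude nonconvulsive seizures.

Remedy: If few such rats remain, describe a loss of novelty preference with both confounds stated. They could inflate the deficit by an unknown amount, although seizures are not proven to cause it. Pilot lower doses, watching from infusion through testing.

Related error: Do not dismiss a hippocampal contribution because the delay is short. Dorsal silencing can impair this task after just a minute. Reports on these effects conflict, so check tolerability in your colony and run a counterbalanced muscimol condition.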